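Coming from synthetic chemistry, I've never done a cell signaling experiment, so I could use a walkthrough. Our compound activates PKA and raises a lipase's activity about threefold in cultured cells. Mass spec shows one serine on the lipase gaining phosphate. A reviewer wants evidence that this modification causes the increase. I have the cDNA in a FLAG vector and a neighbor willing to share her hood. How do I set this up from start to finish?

Mutate the serine to a residue that cannot be phosphorylated, and test whether your compound still activates the lipase. Allow four to six weeks.

1. Make alanine and glutamine mutants, plus a glutamate mutant, which may mimic phosphorylation, using a mutagenesis kit or vendor. Alanine is standard but can cripple an enzyme, and polar, uncharged glutamine sometimes preserves activity. Sequence all three and prepare transfection-grade DNA.

2. Have your neighbor teach you sterile technique. Use your original cells if they transfect well, or HEK293T if lipase background is high, grown in DMEM with 10% serum at 37 °C and 5% CO2.

3. Transfect six-well plates at about 70% confluence with empty vector, wild type or each mutant, using 2 µg DNA per well and a lipid reagent. Pilot wild type first, reducing the DNA if overexpression blunts activation.

4. After 24 to 48 hours, treat with vehicle, your compound at its established dose and time, or 10 µM forskolin for 15 minutes as a positive control. Keep DMSO equal, ideally at 0.1%.

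5. Lyse on ice in an assay-compatible buffer with protease and phosphatase inhibitors. Avoid PMSF and check any fluoride, since both can inhibit lipases.

6. Run your usual assay in its linear range, subtract the empty vector background, and normalize to a FLAG western blot. If background dominates, purify on anti-FLAG beads first. Before looking at responses, choose alanine or glutamine by which keeps untreated activity near wild type, since a dead enzyme cannot respond to anything.

7. Confirm phosphorylation of the bead-purified protein by mass spec or a phospho-PKA substrate antibody.

8. Repeat on three separate days and compare absolute activity and fold activation between constructs.

The reviewer wants to see wild type rise about threefold while your chosen mutant keeps its basal activity but stops responding. High activity in untreated glutamate mutant strengthens the case, although mimics often fail. A partial response suggests a second site or mechanism.

If both alanine and glutamine mutants are inactive, they may be misfolded, or resting activity may need the phosphate. In that case, treat purified, stimulated wild type with lambda phosphatase, leaving out phosphatase inhibitors, and see whether activity falls to baseline or below against a mock-treated sample.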